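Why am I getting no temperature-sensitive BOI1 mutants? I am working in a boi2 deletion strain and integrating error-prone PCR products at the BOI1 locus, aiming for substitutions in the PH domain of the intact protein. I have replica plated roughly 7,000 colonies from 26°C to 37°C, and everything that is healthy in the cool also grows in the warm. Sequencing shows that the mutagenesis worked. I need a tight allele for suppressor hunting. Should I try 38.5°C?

A mutant's growth need not decline steadily as temperature rises. With BOI2 deleted, full-length boi1 alleles can fail at 35°C and grow quite well at 37°C, so your screen would pass over them, and 38.5°C may not help. Heat possibly raises PI(4,5)P2 enough to prop up the damaged PH domain. The evidence comes from one strain background, so keep a 37°C plate to check yours.

Make two changes. Above all, let 35°C decide. Also move the library onto a centromeric plasmid, since these alleles have come from plasmid shuffling and not from integration.

Delete chromosomal BOI1 under cover of a wild-type URA3 plasmid, introduce the library, and evict the cover on 5-FOA at 26°C. Replicate to 26, 35 and 37°C, checking the shelves with a thermometer, and read after two days. Hits will be rare, so keep every 35°C failure that grows at 26°C.

Confirm with dilutions beside the parent, wild-type rescue, sequencing and a rebuilt plasmid. Hunt suppressors at the confirmed temperature with an empty-vector control, because a slightly hot incubator can produce false rescue.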